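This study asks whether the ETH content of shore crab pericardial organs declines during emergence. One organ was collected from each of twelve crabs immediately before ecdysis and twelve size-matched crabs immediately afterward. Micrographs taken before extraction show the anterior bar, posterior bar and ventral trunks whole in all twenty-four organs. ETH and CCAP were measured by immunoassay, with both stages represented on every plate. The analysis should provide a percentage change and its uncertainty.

ETH is stored mainly on the anterior and posterior bars, so its measured content depends on whether they reach the tube. When they are lost, as happens easily around the molt, dissection can mimic about 95% depletion, and evenly distributed CCAP cannot reveal the problem. Here the micrographs show complete bars in every organ at both stages. That source of error is absent, and the ordinary comparison applies.

We will retain all twenty-four samples and express ETH in pmol per organ, treating each crab as an independent observation. The estimate will be:

Depletion (%) = 100 × (1 − mean after / mean before).

We will obtain a 95% confidence interval by bootstrapping crabs within each stage, and plot individual values beside the means. CCAP will be summarized in the same way as a secondary outcome.

An interval wholly above zero will be read as a real decline in stored ETH. An interval spanning zero will be reported with the range of changes it allows. The result will be described as the net change in organ content across ecdysis.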